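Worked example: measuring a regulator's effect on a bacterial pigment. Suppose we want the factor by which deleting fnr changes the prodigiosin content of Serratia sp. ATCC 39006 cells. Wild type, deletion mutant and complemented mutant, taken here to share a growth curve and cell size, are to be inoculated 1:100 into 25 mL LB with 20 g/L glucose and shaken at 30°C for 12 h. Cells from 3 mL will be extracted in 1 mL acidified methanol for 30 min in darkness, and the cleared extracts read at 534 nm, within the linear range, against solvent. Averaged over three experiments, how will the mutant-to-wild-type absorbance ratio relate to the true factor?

Let's write the absorbance as a product: the number of cells harvested, the pigment per cell, the fraction extracted and a constant for the optics and volumes. With a shared growth curve and cell size, 3 mL contains the same number of cells and the same biomass for each strain. We then need only ask whether the other terms cancel.

Collection deserves a look, because this Serratia can make gas vesicles, and buoyant cells could escape the pellet. To bias our ratio, one strain would have to lose an appreciably larger share than the other. Ordinary hard centrifugation tends to collapse the vesicles and pellet the cells, and a clear supernatant is easy to confirm, so we expect little error here.

Next we consider extraction and colour. Prodigiosin's spectrum depends on pH, and an fnr mutant might acidify glucose medium differently. However, we remove that medium and extract in excess acidified methanol, which puts the pigment from every strain into the same protonated form, absorbing near 534 nm. It dissolves readily, darkness limits bleaching and clearing removes scatter. Any modest proportional loss cancels, and background from other cell material would matter only if one strain were nearly colourless.

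We therefore expect the mutant-to-wild-type absorbance ratio to match the true factor within experimental scatter, with no further correction for cell density. That factor applies to this medium, aeration and 12-hour time point, and a return towards wild type in the complemented strain would tie it to fnr.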